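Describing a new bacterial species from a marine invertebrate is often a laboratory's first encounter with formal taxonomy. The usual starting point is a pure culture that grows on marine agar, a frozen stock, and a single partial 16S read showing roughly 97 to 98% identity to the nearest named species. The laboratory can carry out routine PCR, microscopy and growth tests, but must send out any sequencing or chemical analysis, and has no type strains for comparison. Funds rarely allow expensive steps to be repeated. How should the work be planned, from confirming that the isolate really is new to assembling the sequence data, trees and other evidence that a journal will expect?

Get the genome before paying for anything else, because it decides whether you have a new species. Your 97 to 98% is promising, but a partial read can mislead.

1. Restreak from single colonies three times and freeze several glycerol stocks at minus 80 °C. Use this lineage throughout.
2. Sequence near-full-length 16S on both strands and compare it with type strains in EzBioCloud. Identity below about 98.7% supports novelty, though higher values don't exclude it. Check current names in LPSN.
3. Order an Illumina genome at 50 to 100-fold coverage, adding long reads if affordable. Check completeness and contamination with CheckM, and confirm that its 16S matches yours. Some bacteria, including Endozoicomonas, can carry divergent 16S copies that short reads collapse, so if a pure culture gives mixed Sanger peaks or a mismatch, separate the copies by cloning or long reads.
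4. Compare it with the nearest type strain genomes. You want ANI below 95 to 96% and digital DNA-DNA hybridisation below 70%, which TYGS calculates free. If a close relative has no genome, you may need to sequence it.
5. Start deposits in two culture collections in different countries now, because certificates are required and take months. Check collection permits and Nagoya paperwork first, since restrictions on distribution can block valid publication.
6. Build maximum-likelihood 16S and core-gene trees with bootstraps, including the genus's type species. These identify the two or three type strains worth buying. If one strain's 16S copies fall in separate clades, compare the same copy type across your isolate and the references, or the tree may group copies instead of species.
7. Test those type strains alongside your isolate for temperature, pH and salt ranges, oxygen requirement, morphology, motility, oxidase, catalase and substrate use. Add sea salts to API suspension media to avoid false negatives.
8. Send out chemistry last, after checking the journal's current requirements and recent descriptions in the genus. Fatty acids need strains grown on the same medium to the same growth phase. Add quinones and polar lipids if expected.
9. Deposit the sequences and write the protologue, including etymology, distinguishing traits, G+C content and type strain numbers. Have the Latin checked.

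IJSEM is the simplest route, since names published elsewhere need subsequent validation there. If collections cannot maintain the strain, the SeqCode allows naming from its genome. Look for a second isolate too, as it shows which traits vary within the species.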